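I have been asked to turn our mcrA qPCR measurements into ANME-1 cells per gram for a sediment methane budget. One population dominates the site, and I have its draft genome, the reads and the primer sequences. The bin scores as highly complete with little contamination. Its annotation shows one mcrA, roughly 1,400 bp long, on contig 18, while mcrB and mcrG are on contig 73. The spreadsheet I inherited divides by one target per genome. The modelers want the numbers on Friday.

I should establish how many mcrA loci these primers amplify before using that divisor. Some ANME-1 have a 1.7 kb copy beside mcrBG and a very similar isolated copy about 300 bp shorter. If assembly breaks inside the operon copy, the gene caller may ignore what remains. My estimates could then be twofold too high, and good bin scores would not reveal it.

First I'll measure the distance from each mcr gene to its contig ends. If the short gene has DNA on both sides, a boundary didn't shorten it. Then I'll inspect its neighbors for XerC/XerD-type integrases, possibly accompanied by COG4090 genes.

The decisive job is to extract everything after mcrG on contig 73 and search all six frames against full-length ANME-1 McrA. For a tiny remnant I'll use nucleotide alignment. The protein file can't show me something that was never called.

Next I'll align any hit and the short gene to a full-length reference. If they cover the same positions beyond assembler overlap and have different neighbors, I have two loci. If the short gene runs off its contig and the pieces are complementary, one split gene remains plausible. I'll check junction reads and the assembly graph, and make sure both contigs have similar coverage and ANME-1 affiliation.

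Then come the primers. Genomes per gram equal measured copies per gram divided by amplifiable loci per genome, so I divide by two only if both copies amplify. Converting to cells also requires a stated assumption about genomes per cell.

If there is too little sequence to search, or the fragment lacks the primer region, I'll give the modelers results for both divisors. The evidence for this arrangement comes only from metagenome-assembled genomes, so I'll suggest PCR or long reads to confirm ours.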